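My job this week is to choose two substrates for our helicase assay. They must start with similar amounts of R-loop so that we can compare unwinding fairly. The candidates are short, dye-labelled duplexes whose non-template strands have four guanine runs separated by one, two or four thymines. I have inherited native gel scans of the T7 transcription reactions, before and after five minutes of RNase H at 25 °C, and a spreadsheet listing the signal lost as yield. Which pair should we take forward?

The match depends on those yields, and I cannot trust them yet. These displaced strands can form G-quadruplexes (G4s), and R-loops containing stable G4s can partly withstand mild digestion. The spreadsheet omits whatever survived, probably most for the single-thymine construct. An apparently matched pair could therefore start far apart.

The main repair is to use the undigested lanes, imaged by direct excitation of the DNA dye:

R-loop % = 100 × (faster shifted band + slower shifted band) / total lane DNA signal.

The faster species should contain a DNA G4, and the slower a DNA:RNA hybrid G4. To establish that, I will run four controls beside untranscribed DNA and undigested reactions.

1. I will replace GTP with 1 mM ITP plus 4 mM GMP, which should abolish both bands.
2. I will substitute 7-deaza-GTP plus GMP, which should abolish only the slower one.
3. I will make a G4-only marker by cooling DNA from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. It should run just above duplex and, once transcribed, give mainly the faster R-loop.
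4. I will stop 20 µL of reaction with about 1 µM competitor promoter DNA and digest with 2.5 U RNase H for five minutes at 25 °C. Resistance, reported separately, is the faster band's lane fraction afterwards divided by its fraction before.

Samples get about 10 mM EDTA and 0.08% SDS, unheated, so bound polymerase cannot shift signal upward. I will run 10% native polyacrylamide gels at 4 °C for roughly an hour.

Bands that persist with ITP or match the untranscribed marker stay uncounted without further evidence. These assignments are indirect, so conflicting controls mean testing for labelled RNA. Protection also differs between labs, and no general correction factor exists. I will check our enzyme with time courses at 25 °C and 37 °C beside the marker.

Then I can choose the pair by undigested totals, recording each species and the transcription time.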